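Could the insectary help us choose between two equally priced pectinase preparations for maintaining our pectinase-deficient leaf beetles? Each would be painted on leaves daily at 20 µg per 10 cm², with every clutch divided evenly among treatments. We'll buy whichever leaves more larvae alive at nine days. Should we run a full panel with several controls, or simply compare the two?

Differences between families would be the usual concern, but dividing each clutch takes care of that.

Your treatments do deliver bulk material along with an activity, which misleads when the total effect is credited to that activity. A compound's small effect on protein melting can similarly be mistaken for specific binding when detergent would do as much. In your larvae, even inactive protein improves survival, probably as accessible food, so some of either preparation's benefit may be noncatalytic.

However, your decision makes no claim about mechanism. A larva saved by nutrition is as useful to the colony as one saved by catalysis. Compare the two directly, in replicate cages on the same schedule, and buy the one that yields more survivors.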